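A dose-response assay is meant to show how sensitive a root is to a signal. When Medicago roots receive the chitin fragment CO8, however, their enzymes rapidly shorten it into weaker signals. Exposure falls below the stated dose, and sensitivity is underestimated.

Replacing heart muscle's troponin with an unphosphorylated version is meant to provide a clean baseline. During the cold overnight soak, phosphate can accumulate anyway, probably through enzymes retained in the tissue. Both methods assume that a mixture stands still while it contains the means to change.

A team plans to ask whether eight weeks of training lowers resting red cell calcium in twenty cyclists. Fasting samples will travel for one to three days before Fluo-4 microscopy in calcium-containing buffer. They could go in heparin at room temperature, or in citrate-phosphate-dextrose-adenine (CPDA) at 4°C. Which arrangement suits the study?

Whole blood is another such mixture. Its cells deplete glucose much as roots deplete CO8, and its baseline, like the muscle's, can creep upward. In warm heparin, red cells can become leaky to calcium, and falling ATP probably hampers its removal. A quicker delivery after training could then pass for a benefit of exercise.

The team should choose chilled CPDA. Cold does not protect the troponin baseline, but it can preserve this one for roughly 72 hours, as can CPDA itself. Fuel and membrane integrity appear more valuable in transit than unchelated calcium or working pumps. On arrival, cells should be washed and loaded with glucose and calcium, then read at a fixed time after any transient overload settles. Since laboratories do not all agree, the team should first compare fresh and stored aliquots from the same cyclists across all three days.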